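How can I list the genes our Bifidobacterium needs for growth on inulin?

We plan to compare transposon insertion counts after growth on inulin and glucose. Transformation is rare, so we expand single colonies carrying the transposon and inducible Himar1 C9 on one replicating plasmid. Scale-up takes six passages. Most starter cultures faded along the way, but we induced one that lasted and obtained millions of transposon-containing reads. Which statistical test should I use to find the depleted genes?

Before choosing a test, count your unique transposon-chromosome junctions. Retained plasmid can supply nearly all the reads, and a sparse library leaves most genes untestable.

Your fading starters suggest that you should rebuild. Inducible switches leak, and early transposition can destroy the donor or disrupt essential genes. Losing a fraction p per generation leaves a relative yield of (1 − p)^g after g generations, so a hypothetical 10% loss leaves about 1.5% after 40. This cause is inferred, so include the controls below.

1. Choose the most active enzyme your strain can carry through scale-up. This matters most. C9 is the first choice for brief expansion on a temperature-sensitive plasmid, but your cultures decline, so start with E137K, keeping glutamine at 131. In E. coli it has roughly 20 times wild-type activity, against 50 for C9. Inducing more cells can cover that gap. Reserve Q131R alone and wild type as weaker fallbacks.

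2. Combine an inducible promoter with a theophylline riboswitch, favouring low background. E137K controlled this way is stable and active in Chlamydia, but needs checking in your host.

3. Grow transformants under selection beside empty vector for at least your six passages. If they decline while transposon-only and transposase-only controls thrive, lower enzyme activity or translation further.

4. Try each inducer alone and both together. The riboswitch may simply weaken translation without responding to theophylline.

5. Expand, induce, and sequence induced and uninduced samples, counting unique chromosomal junctions. Compare independent transformants, since a recurring insertion could be a hotspot or a clone that arose before induction.

6. Pool independent inductions until unique sites plateau at adequate sequencing depth.

Then split that pool into replicate inulin and glucose cultures and test for depletion among genes with enough insertions.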